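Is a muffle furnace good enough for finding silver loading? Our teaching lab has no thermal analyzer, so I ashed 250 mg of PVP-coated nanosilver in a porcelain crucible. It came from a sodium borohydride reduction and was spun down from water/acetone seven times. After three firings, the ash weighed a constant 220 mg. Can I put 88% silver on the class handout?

Printing 88% would credit any salt in the crucible to silver. Constant weight shows that nothing more is leaving, but your ash may contain sodium borate as well as metal. A thermal analyzer would have exactly the same problem.

The borate comes from your borohydride. It dissolves in water but poorly in acetone-rich liquid, so it can follow the particles through all seven spins. Firing drives off its water and leaves the rest. It can amount to something like a fifth of the powder's crystalline material, though data are scarce and yours could differ considerably. For now, you can claim "at most 88%."

A titration will settle it. In a fume hood, digest a weighed portion of unfired powder in nitric acid, boil off the nitrogen oxides, cool and dilute. Titrate with standardized thiocyanate, using iron(III) indicator, to a lasting faint red-brown color. Then calculate:

Silver fraction = molarity × titrant volume in liters × 107.87 / sample mass in grams.

Put that value on the handout. If it is clearly below 0.88, have the powder checked for boron and sodium.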